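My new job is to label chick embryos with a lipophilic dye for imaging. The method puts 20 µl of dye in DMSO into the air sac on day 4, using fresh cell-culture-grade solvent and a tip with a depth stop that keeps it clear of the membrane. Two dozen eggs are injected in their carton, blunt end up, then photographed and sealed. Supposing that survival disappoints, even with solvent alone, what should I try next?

A punctured membrane is the obvious suspect, but the depth stop should prevent that.

What stands out is that other tasks come between giving the dose and moving the recipient. The harm done by a local dose can depend on what lies beside it and for how long, so an innocent chore can lengthen an exposure without changing the volume.

While I finish the carton and take photographs, each embryo will be floating just beneath its air sac. Even a few minutes upright reportedly costs embryos, probably because they meet the DMSO before it disperses. That hasn't been established by a controlled test, but it would fit deaths with solvent alone. I might otherwise abandon a usable labelling method.

My first change will therefore be to the timing. I will take photographs beforehand and have the paraffin ready, then dose one egg, seal it and put it on its side within seconds, before handling the next. Incubation will stay horizontal. I will pilot this with vehicle and uninjected eggs, hoping for vehicle losses of about a tenth or less. Only if they remain much higher will I reduce the volume.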